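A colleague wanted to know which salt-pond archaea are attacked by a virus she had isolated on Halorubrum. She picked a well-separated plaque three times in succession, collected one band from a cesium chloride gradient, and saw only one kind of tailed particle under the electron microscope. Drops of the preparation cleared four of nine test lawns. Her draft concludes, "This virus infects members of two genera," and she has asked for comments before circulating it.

The bench work is careful, but the words "this virus" go beyond it. Picking assumes that different viruses part company on the plate, a gradient sorts by density, and a micrograph shows size and shape. Distinct viruses can pass all three together and even turn up in the same plaque. Her two genera could therefore be hosts of different viruses. Such persistence is thinly documented, in phages, and its frequency is unknown. An exaggerated host range is a possible consequence that she needs to check in her own material.

For now, the draft should read, "The stock showed one morphotype and cleared four strains, and it may contain more than one virus."

The essential addition is sequencing of the preparation she spotted. She should digest free nucleic acid with nuclease, extract the particle DNA, and assemble all clean reads de novo. Every viral contig needs inspection, because keeping only the best would discard the evidence. Separate complete, circular assemblies with their own terminase, portal and capsid genes count as separate viruses. She should compare their coverage and search unmapped reads for a scarce member. If deep sequencing leaves one genome explaining essentially all viral reads, she can claim one virus within the detection limit and omit the mixture tests.

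If there are several, she should design specific primers for each, perhaps in the large terminase gene, and test lysates from several fresh plaques. Any lysate with one marker should be propagated and resequenced. Markers that remain together should be reported as co-occurring viruses. She should also look for integrases, repressors and excisionases, and run the same PCR on uninfected Halorubrum to check for a resident provirus. Those genes alone would not explain the coexistence.

Finally, each cleared strain needs dilution plating or a rise in titer to establish productive infection. For a mixture, genome-specific quantitative PCR against the inoculum will identify which member multiplied.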